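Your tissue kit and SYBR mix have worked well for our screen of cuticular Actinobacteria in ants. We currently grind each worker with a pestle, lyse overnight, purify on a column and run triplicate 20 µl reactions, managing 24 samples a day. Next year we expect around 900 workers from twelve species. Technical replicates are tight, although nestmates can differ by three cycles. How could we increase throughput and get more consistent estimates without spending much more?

I would drop the triplicates and move to 96 well plates, putting the savings into sampling more colonies. Tight technical replicates mean that the three cycle spread, roughly eightfold, arises before the qPCR. Much of it is probably real, since cuticular Actinobacteria can vary greatly with worker age and task.

1. Standardise which workers you take. Choose the same caste and location in the nest, and record head width and any visible coating. For 75 workers per species, 15 colonies of five generally give a better species estimate than five colonies of 15. If these are fungus farmers, preserve them in the field, since captives can acquire Actinobacteria that wild colonies lack.
2. Check where your signal comes from, since grinding whole workers also counts gut bacteria. Some fungus farmers carry nearly identical Pseudonocardia in the gut instead of on the cuticle. Assay guts and dissected cuticle (usually the propleural plates in fungus farmers) separately for a few colonies per species. If guts contribute appreciably, use dissected cuticle throughout, despite the extra time.
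3. Replace the pestle with bead beating in racked tubes, borrowing a mill if necessary. Try one 3 mm steel bead plus 0.1 mm zirconia beads for two runs of one minute at 25 to 30 Hz. Actinobacteria resist lysis, so hand grinding may be adding variation. Without a mill, add 20 mg/ml lysozyme for 30 to 60 minutes at 37 °C before the lysis buffer and proteinase K.
4. Keep the overnight lysis, then purify on silica plates or magnetic beads. Plates need a suitable centrifuge or vacuum manifold, while beads need only a magnet. At one plate a day, this is about ten batches. Mix species across plates and include extraction blanks.
5. Run single 10 µl reactions, duplicating about 10% and repeating weak positives or odd melt curves. This cuts master mix use by roughly 80%. Include standards, a shared calibrator and no template controls on every plate.
6. Add a fixed amount of foreign DNA to the lysis buffer and assay it separately to track recovery and inhibition. Report copies per worker for the tissue sampled, with body size as a covariate and colony as a random effect.

Before switching, compare both workflows on about 24 matched nestmates each, using the same tissue. If the spread persists with thorough lysis and steady spike recovery, treat it as biological. If you need only colony averages, pooling five workers cuts the job to 180 extractions, although you lose individual prevalence.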